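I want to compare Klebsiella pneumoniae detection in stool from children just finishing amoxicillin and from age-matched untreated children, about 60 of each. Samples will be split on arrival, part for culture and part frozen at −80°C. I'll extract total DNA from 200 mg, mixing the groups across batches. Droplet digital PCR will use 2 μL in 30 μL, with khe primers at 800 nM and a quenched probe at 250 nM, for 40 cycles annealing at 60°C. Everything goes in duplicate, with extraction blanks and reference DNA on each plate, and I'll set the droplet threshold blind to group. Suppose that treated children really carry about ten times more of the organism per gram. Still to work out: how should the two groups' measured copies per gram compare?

Droplet digital PCR responds to the fraction of droplets containing amplifiable khe sequence, whether from living cells, dead cells or free DNA. Dead cells are unlikely to distort this comparison much, because K. pneumoniae is intrinsically resistant to amoxicillin and the drug should not create a large pool of killed target organisms.

Other stool bacteria could in principle give the same signal. If Klebsiella were absent, a cross-reacting Escherichia coli or Enterobacter population would produce positive droplets despite clean blanks. Its contribution would have to rival the true signal to matter: a background equal to the untreated load in both groups would reduce a tenfold difference to 5.5-fold. However, khe is an established Klebsiella marker, and a positive droplet requires both primers and the probe to bind at 60°C, so a background that large is unlikely. Close relatives such as K. variicola may be counted, but samples lacking this species complex should read near blank, and culture offers an independent check.

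Signal could also be hidden by saturation. Assuming a 100 μL eluate, each reaction receives DNA from 4 mg of stool. With roughly 20,000 droplets, quantification fails at around 100,000 copies, or a few times 10⁷ per gram at full recovery. Heavy carriers may exceed this, but their wells will plainly lack negative droplets and can be rerun diluted. Below that ceiling, Poisson correction handles multiple occupancy.

The treated group should therefore show about ten times more copies per gram, or roughly one log₁₀ unit, with wide and probably overlapping individual values. Incomplete extraction should lower both groups similarly and largely cancel in the ratio. Saturated wells should be diluted and repeated, and children without detectable carriage should be reported alongside the loads.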